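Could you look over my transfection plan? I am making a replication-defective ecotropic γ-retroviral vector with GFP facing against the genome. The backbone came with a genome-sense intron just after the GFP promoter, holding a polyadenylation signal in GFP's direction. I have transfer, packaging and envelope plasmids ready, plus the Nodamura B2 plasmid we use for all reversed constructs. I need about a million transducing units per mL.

Leave out B2. It counters the response to double-stranded RNA, but your intron already prevents that RNA by stopping the opposing transcript early. With nothing to rescue, B2 can lower titer. Evidence is limited, so measure the effect in at least three paired preparations, balancing DNA with empty plasmid.

Your three remaining plasmids should put your target within reach, even with nearly dark producers. If yield stays low, look for competing splice sites flanking the packaging signal. If you switch to VSV-G, also suspect spliced progeny re-entering producers and restoring opposing transcription.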